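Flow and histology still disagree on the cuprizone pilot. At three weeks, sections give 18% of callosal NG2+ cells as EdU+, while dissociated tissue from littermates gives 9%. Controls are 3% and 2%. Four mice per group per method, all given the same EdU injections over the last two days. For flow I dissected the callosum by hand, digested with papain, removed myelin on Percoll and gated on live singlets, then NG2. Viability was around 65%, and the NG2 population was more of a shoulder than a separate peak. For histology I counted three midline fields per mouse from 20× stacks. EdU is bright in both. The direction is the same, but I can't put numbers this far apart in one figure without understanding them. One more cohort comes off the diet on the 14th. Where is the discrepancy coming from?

I'd suspect the flow NG2 gate most. A shoulder can't be separated cleanly from negative cells, and papain can cleave NG2, so a gate half filled with EdU-negative contaminants would turn 18% into 9%. Sampling probably adds to it.

You can test most of this before the 14th:

- Reanalyze your files with progressively tighter NG2 gates. If the EdU fraction climbs toward 18%, contamination is likely. Plot NG2 against an empty channel too, since myelin-laden microglia are autofluorescent.

- Count the full callosal width in existing sections. Cuprizone hits the caudal midline hard, whereas hand dissection includes less affected lateral callosum and cortex. A fall toward 9% implicates sampling.

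- Costain sections for Sox10 or Olig2 and Iba1, and check single planes at 40× or higher. Three-week lesions are crowded with dividing microglia whose nuclei are easily assigned to NG2 processes at 20×. Some may also label for NG2 themselves and stay branched enough to pass for OPCs. Recount both groups, excluding Iba1+ cells from both the EdU+ count and the NG2+ total, to see whether they inflated the 18%.

- Consider selective cell loss if those checks don't close the gap. With 65% viability, activated OPCs may be dying or leaving with the myelin. Check the discarded Percoll layer in a practice prep, and try gentler trituration.

On spare tissue, compare your digest with a shorter one, and test PDGFRα, checking that it also survives. Exclude CD45/CD11b, CD31 and CD13 cells, since even a tight NG2 gate can retain microglia and pericytes. Use a fixable viability dye, and set gates with fluorescence-minus-one controls, including cuprizone tissue on the day. If your NG2 is on PE, copper click chemistry can quench it, so stain after the click or change fluorophore.

On the 14th, split each brain at the midline, fixing one half and dissociating a matched callosal region from coronal slices of the other. Keep the interval from the last EdU injection identical. That gives you paired values, which matters with only four mice.

If flow still gives no distinct population, use lineage-confirmed histology as the main measurement and show flow separately as support. Your increases are sixfold and 4.5-fold, so the methods agree better than the raw percentages suggest, though both may include dividing microglia.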